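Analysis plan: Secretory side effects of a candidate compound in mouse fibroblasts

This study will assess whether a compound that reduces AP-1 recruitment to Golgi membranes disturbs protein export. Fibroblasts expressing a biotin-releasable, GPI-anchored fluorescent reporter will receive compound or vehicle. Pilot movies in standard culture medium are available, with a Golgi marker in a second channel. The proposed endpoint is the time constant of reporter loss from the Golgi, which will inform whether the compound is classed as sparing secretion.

Unchanged decay alone will not clear the compound, because microtubule-dependent, apparently unsorted tubules can sustain exit when AP-1 fails. Both groups will therefore be imaged with and without 10 µM nocodazole, maintained from four hours before release. We will fit F(t) = A·exp(−t/τ) + C after the peak and compare τ(compound)/τ(vehicle) between conditions. A larger ratio in nocodazole will suggest a concealed defect. With microtubules intact, we will also score tubules shared with co-released VSVG. Since this approach rests chiefly on HeLa cells, we will first verify that control fibroblasts export in nocodazole.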